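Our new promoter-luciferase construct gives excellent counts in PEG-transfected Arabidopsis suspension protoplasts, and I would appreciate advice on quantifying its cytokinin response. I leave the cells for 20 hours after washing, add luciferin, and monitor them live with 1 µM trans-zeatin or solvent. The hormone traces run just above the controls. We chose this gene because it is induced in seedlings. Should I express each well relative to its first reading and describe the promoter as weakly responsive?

Hold off on that description until you have tried a much shorter rest. For 20 hours your construct has been making enzyme with no hormone present, and those excellent counts are probably covering up the response. The ratio you observe is one plus the induced light divided by the background light. Your first reading contains that same background, so scaling to it will not recover the induction.

Start the next run early and count time from the final wash. Leave the cells at roughly 25°C for six hours. Share each transfection between solvent and hormone wells, with no fewer than four of each, and bring D-luciferin to 200 µM. Begin collecting a point every five minutes right away. After an hour, add your 1 µM trans-zeatin or solvent and return the plate promptly, because a quick promoter peaks within about one to two hours. Record for as long as ten hours.

For analysis, first see that the two sets overlapped before dosing. Take the area under each curve after dosing, and call the treated mean T and the mock mean M. Give both T/M, the fold induction, and T − M, the hormone-specific activity.

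I cannot predict how much you will gain. The schedule derives from one suspension line, and the explanation is an inference. Since your promoter is new, run 4-, 6- and 8-hour rests alongside an overnight one, and favour the largest separation relative to replicate variation. A modest responder may do best at eight.

Two controls will help if the traces remain close. Measure an endogenous cytokinin target by qPCR, since responsive cells still induce their own genes after a night's rest. Also co-express a type-B response regulator as a positive control, bearing in mind that it may lift the background. Top up the other transfections with empty vector, because added DNA itself lowers the signal.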